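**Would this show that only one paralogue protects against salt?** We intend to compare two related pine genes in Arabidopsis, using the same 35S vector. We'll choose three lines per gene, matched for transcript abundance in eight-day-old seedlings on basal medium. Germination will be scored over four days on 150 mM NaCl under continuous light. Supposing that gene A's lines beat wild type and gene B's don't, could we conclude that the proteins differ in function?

**Best answer:** Your groups are matched before a treatment that could unmatch them. Two things present in equal amounts at baseline may be lost at different rates once conditions change, and a difference in amount then passes for a difference in ability.

Sharing a promoter doesn't give two messages the same stability. Salt can sharply lower a 35S-driven transcript, probably because a stress-induced host microRNA recognises its sequence, although that explanation is unconfirmed and rests on a single gene. If B's message is vulnerable and A's isn't, two equally protective proteins could produce exactly your result. You could credit A with an effect, but you couldn't deny B one.

Strong expression on basal medium can vanish in the assay, so do your matching on salt. Grow all candidate lines and wild type with and without 150 mM NaCl, and harvest at least three independent pools per condition at 48–72 hours. Use reference genes that don't respond to the treatment, and work out the fraction of transcript that each line keeps. If B falls across independent lines, its failure is inconclusive. To compare the genes, choose lines whose expression is high and similar under stress.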